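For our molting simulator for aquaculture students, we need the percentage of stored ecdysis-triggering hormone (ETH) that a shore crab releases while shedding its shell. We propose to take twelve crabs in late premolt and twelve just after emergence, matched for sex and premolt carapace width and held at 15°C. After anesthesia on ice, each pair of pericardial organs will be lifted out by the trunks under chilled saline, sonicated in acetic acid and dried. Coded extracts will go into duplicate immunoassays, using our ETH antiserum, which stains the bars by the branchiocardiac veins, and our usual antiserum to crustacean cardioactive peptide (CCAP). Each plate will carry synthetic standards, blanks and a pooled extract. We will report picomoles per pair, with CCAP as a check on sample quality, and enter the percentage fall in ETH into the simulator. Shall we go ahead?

Our percentage depends on recovering the same share of the ETH store from both groups, so where does that store sit? The antiserum stains the bars by the branchiocardiac veins, yet we plan to lift the organs by their trunks. The bars are fine and anchored near the vein openings, and they could tear and stay behind. We do not know how often that would happen, but a tiny remnant might hold much of the hormone, and soft, newly emerged crabs may tear differently.

The effect could be large. If the true fall were 50%, but we recovered 80% of the store before the molt and 50% afterward, we would report nearly 70%. With no release at all, those recoveries would produce a fall of almost 40%. By comparison, if crabs vary by about 30%, twelve per group gives a standard error of roughly six percentage points around a 50% fall, which is adequate for teaching.

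Would CCAP warn us? Probably not, because it is abundant along the trunks, so an organ missing its bars could still give a healthy reading. It is also released at ecdysis, which makes a low value ambiguous. The remaining steps trouble us less. Cold dissection and acid extraction should preserve the peptide, while standards and the pooled extract cover plate drift. Reporting per pair avoids distortion from water uptake, and resynthesis over a few hours at 15°C should be small beside a substantial release.

We will go ahead once we have changed the dissection, cutting out each organ with its bars and the adjoining vein openings attached, to the same landmarks in both groups. We will first try this on a spare crab at each stage and stain the tissue left behind for ETH, widening the cut if stained terminals remain. The resulting percentage can then enter the simulator as net depletion of the store.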